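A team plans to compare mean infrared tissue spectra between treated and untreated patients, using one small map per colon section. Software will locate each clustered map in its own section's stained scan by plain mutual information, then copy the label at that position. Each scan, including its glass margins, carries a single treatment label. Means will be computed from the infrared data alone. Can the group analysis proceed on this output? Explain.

Positions are being ranked by a score that also responds to an incidental trait, which can produce a false winner. Similarly, an enzyme can seem to favour a methylated pectin, probably because that product has shorter chains. With mutual information, tissue over glass counts as agreement, so some maps may well be drawn toward the margins.

To bias this comparison, however, a wrong position would have to change either a map's label or its mean spectrum. Every position in a given scan returns the same label, and each map is searched only against its own scan. The means use no information from the stain. A misplaced map therefore contributes exactly the same data as a correctly placed one.

The team should keep plain mutual information and compare the groups as planned.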